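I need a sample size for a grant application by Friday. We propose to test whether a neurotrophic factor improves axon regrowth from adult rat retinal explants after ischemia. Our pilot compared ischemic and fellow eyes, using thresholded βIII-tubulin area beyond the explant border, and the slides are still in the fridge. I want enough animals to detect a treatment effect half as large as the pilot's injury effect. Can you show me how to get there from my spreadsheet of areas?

Rescore the pilot before calculating anything. Ischemic explants release more Müller cells and astrocytes, some of which stain for βIII-tubulin. Your injury effect may thus be partly glial, which could leave you with too few animals to detect a change in axons.

Add GFAP and nuclear stains to the stored slides. Around the full perimeter of size-matched explants, have a blinded colleague count slender, continuous, tubulin-positive fibers at 200 µm from the border, accepting only those negative for GFAP. Use confocal slices to retain axons that follow glial processes. Take the mean of roughly five to eight attached explants for each retina, then subtract the fellow eye's value from the ischemic eye's.

Half the mean difference is your target effect, provided a difference remains. Take the variance from these animal-level counts as well, and name crossings as your primary endpoint.

Do not simply discount the spreadsheet by some percentage. The glial share of tubulin area is not established, so you would have to estimate it from your own co-stained images.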